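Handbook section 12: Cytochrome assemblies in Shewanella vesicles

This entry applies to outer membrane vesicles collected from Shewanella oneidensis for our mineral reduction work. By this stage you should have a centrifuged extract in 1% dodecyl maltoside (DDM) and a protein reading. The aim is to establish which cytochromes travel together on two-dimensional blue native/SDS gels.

1. Reserve some extract as a gel control, because evidence for this treatment comes from another organism.
2. Add nine volumes of chilled native buffer containing 0.5% DDM to the remainder. Centrifugation leaves solubilised lipid behind, which may blur complexes beyond recognition.
3. Reconcentrate to the initial volume using a 100 kDa regenerated cellulose ultrafilter. Smaller cutoffs accumulate detergent micelles.
4. Test the filtrate, since small cytochromes may escape.
5. Match protein loads, add Coomassie G-250 at one quarter of each sample's DDM concentration and run promptly. Tighter, vertically aligned spots show that washing helped.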